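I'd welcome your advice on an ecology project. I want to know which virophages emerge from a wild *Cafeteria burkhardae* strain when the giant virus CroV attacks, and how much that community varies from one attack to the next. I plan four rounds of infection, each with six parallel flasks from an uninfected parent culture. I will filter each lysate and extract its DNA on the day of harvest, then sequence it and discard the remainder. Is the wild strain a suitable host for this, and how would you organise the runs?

Yes, use the wild strain. Its habit of releasing a different virophage mixture at each induction is a problem when someone needs the same isolate back later. As free mavirus-like particles also lose infectivity on freezing and thawing, that person should bank cloned cells carrying the integrated virophage. For you, the changing mixture is the quantity of interest, and each lysate's job ends at DNA extraction. A carrier clone would remove the very diversity you want to measure.

Keep the CroV stock, dose, medium and starting cell density consistent. Harvest at a common stage, such as 90% cell death, and filter every lysate twice at 0.22 µm. In each round, include wild cells without CroV, an extraction blank and a sample of the CroV inoculum, so that you can recognise background sequences.

Extract a few lysates in duplicate to gauge technical noise. Treat the flask as your replicate, and compare virophage composition within and between rounds at similar sequencing depth. Go ahead with all four rounds in the wild host, processing the lysates fresh as you propose.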